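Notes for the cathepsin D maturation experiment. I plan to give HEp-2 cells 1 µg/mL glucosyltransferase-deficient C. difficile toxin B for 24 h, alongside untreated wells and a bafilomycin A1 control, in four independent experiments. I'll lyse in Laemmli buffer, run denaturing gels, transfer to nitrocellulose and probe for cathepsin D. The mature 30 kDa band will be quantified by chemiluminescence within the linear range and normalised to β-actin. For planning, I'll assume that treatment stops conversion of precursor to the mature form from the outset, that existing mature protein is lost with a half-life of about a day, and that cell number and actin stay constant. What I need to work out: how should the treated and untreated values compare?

I'll start with what happens to the mature pool. In untreated cells, conversion replaces what is lost, so the level stays steady. In treated cells, replacement stops but the existing protein remains and decays. Twenty-four hours is one half-life, so about half should be left even with a complete block.

Does anything else differ between the lanes? I'm comparing the same mature chain with the same antibody, so transfer efficiency and antibody affinity should cancel within the linear range. Direct lysis in Laemmli buffer should recover it similarly from normal and disturbed lysosomes, and the larger precursor and intermediate run separately. Actin cancels if it stays constant, as I've assumed. I do want to check that assumption, because 1 µg/mL is roughly 4 nM, and toxin B at nanomolar levels can kill susceptible cells without glucosyltransferase activity. Substantial leakage or detachment could shift the ratio, so I'll check viability and total protein. Modest loss of whole cells, though, removes cathepsin D and actin together and should change it little.

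I also wonder whether the band represents working enzyme. It needn't, since mature cathepsin D in a poorly acidified lysosome can be inactive and still blot normally. But I'm measuring the amount of the processed form, so that doesn't alter this prediction. It would matter only if I went on to claim a matching fall in activity.

Under my assumptions, the treated mature band normalised to actin should be about 50% of the untreated value. A half-life of 18 to 36 hours would give roughly 40% to 63%. I'd expect a similar partial fall with bafilomycin if it blocks maturation fully and leaves turnover unchanged, probably with accumulation of the larger forms unless they are secreted. A band at half strength is therefore what a complete maturation block should look like at 24 hours.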